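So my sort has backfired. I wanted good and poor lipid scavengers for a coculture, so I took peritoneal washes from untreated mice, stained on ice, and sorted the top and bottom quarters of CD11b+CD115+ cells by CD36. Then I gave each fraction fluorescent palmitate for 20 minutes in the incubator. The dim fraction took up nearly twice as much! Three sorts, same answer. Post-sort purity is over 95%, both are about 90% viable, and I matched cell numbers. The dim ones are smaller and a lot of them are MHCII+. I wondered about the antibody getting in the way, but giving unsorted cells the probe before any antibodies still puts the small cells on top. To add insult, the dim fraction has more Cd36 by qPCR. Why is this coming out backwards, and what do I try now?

Your sort has probably separated two macrophage subsets. In naive peritoneum, small MHCII+CD206+ macrophages stain lower for CD36 than large residents yet take up more palmitate, in keeping with their more catabolic metabolism. Your probe-first control argues against antibody blocking.

Three things could explain the mismatch:

1. Staining on ice misses internal CD36, which would fit your qPCR (check a second reference gene). MHCII-high cells gain surface CD36 within 20 minutes at 37 °C, though trafficking is unproven as the cause. Stain one aliquot kept cold and another warmed for 20 minutes. A background-subtracted warm/cold ratio above one within a subset suggests cold staining understates its available receptor. Compare permeabilised staining too.
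2. Large cells have more membrane and autofluorescence, so they can look brighter with lower CD36 density. Compare each subset with its own FMO.
3. Uptake may be largely CD36 independent, since diffusion and metabolic trapping also contribute. Test Cd36 knockout cells or, less specifically, SSO pretreatment.

Start with one unsorted wash. Give the probe, then stain for F4/80, ICAM2, MHCII, CD206 and CD36 alongside your usual markers, and plot uptake against CD36 within each subset at similar forward scatter. If the reversal disappears, subset mixing explains it.

For the coculture, I'd sort the top and bottom quarters on uptake itself within the abundant large macrophages, so you aren't comparing cell types. Rest some overnight and retest, ideally with a different probe colour, to confirm the difference lasts. If it doesn't, use one population with and without lipid uptake impaired, such as wild type and Cd36 knockout if those prove different.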